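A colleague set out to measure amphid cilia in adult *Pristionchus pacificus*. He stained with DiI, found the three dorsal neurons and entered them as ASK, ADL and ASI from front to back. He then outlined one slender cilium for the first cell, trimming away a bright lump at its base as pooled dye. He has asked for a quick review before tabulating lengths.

The labels and the outline both need redoing. Your order comes from *C. elegans*, whereas this row most likely reads ADF, ASK, ADL. Here ASI does not fill and the putative ADF does, so the pattern looks conserved although every position has a different name.

Go back to the axons first. ADL is the only amphid neuron that avoids the commissure, reaching the nerve ring laterally and splitting into dorsal and ventral branches. You should find its cell body last in the row. Confirm with DiO, which stains just ADL and the more ventral ASJ, and count forward. Do not search for ADL by its paired cilia, because it has only one in this species.

The lump you trimmed is probably ADF's periciliary compartment, expected about 14 µm behind the nose. Restore it and inspect individual slices for two cilia, which could merge visually when bundled.

The ADF assignment is less secure than ADL, so check that *Ppa-odr-7* labels your front cell and *Ppa-odr-3* the middle one before reporting lengths.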